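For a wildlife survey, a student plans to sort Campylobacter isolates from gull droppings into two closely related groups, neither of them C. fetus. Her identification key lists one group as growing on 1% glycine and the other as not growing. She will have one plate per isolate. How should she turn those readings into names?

She should first test genotyped strains of both groups across several glycine concentrations on her own medium. Growth shows only that an isolate tolerates the dose, so it identifies one group only if the other cannot.

That condition can fail in mammalian C. fetus, where limited evidence shows that supposedly sensitive venerealis can grow at 1%. Growth above 1.1% is the unproven first cutoff to try there. For gull isolates, a similar error is only a risk. She should set her cutoff where her controls separate, and identify isolates genetically if they overlap.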